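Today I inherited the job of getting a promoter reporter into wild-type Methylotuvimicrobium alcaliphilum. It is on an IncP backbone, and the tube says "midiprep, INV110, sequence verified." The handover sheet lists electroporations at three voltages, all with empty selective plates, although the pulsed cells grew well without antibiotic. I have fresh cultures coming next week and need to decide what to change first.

Colony counts in this species depend on which E. coli made the plasmid: DNA lacking Dcm methylation, or both Dam and Dcm, can yield nothing. INV110 lacks both, so more voltages would probably waste my cultures. I will remake the reporter in Dam⁺ Dcm⁺ TOP10 first. The evidence is narrow, so I will pulse equal amounts of old and new DNA side by side. If colonies remain scarce, I will consider a recipient cured of its native plasmid, which may separately hinder IncP vectors even if I switch to conjugation.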